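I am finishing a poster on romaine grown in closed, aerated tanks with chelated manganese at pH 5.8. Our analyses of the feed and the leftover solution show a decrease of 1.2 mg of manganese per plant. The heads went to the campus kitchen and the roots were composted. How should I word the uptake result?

Write, "Manganese depletion was 1.2 mg per plant, an upper bound on uptake; tissue was not analyzed." From none to over half of depleted manganese can be absent from the plants, even with chelate at your pH. That range is too wide for any fixed discount, and you cannot assume the roots held the difference. Next time, dry, weigh and analyze young leaves, mature leaves and roots separately, then sum dry mass times manganese concentration. That total is the figure you can call uptake.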